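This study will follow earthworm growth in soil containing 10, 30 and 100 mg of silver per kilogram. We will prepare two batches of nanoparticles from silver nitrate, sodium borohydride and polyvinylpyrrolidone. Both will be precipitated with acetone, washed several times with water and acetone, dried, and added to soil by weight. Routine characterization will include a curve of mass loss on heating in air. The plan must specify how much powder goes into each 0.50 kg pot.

All doses will rest on a direct silver assay of each finished batch. Silver nanoparticles made by this route retain sodium borate, formed from the borohydride, even after repeated washing. Heating drives off the salt's water but leaves the salt, so equating residue with silver would expose the worms to less than we report. Borate can account for about a quarter of the crystalline weight, a loose estimate that will not be used to correct our batches.

1. We will record the heating residue as the greatest possible silver content, however flat the plateau.

2. We will collect an X-ray diffraction pattern using Cu Kα radiation from 4 to 90° 2θ, with 0.02° steps and a 3.35 s counting time. Silver's peaks begin near 38°. Any at lower angles will be compared with reference patterns for two sodium borates, tincalconite and borax.

3. If borate is present, we will first try centrifuging and resuspending the particles in water alone. How much salt this removes is uncertain, so we will scan the redried powder and check for aggregation and loss of particles.

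4. We will assay the powder that will actually enter the soil, including any batch with no borate peaks, because polymer and noncrystalline salt add weight that diffraction misses. A weighed portion will be digested in nitric acid, made up to a known volume and measured against silver standards by plasma emission spectroscopy.

5. We will calculate the silver fraction as concentration × digest volume × any further dilution factor, divided by the portion's mass in matching units. Each batch will have its own value.

The three treatments require 5, 15 and 50 mg of silver per pot. We will divide each amount by the batch's assayed fraction and mix that mass of powder into the soil.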